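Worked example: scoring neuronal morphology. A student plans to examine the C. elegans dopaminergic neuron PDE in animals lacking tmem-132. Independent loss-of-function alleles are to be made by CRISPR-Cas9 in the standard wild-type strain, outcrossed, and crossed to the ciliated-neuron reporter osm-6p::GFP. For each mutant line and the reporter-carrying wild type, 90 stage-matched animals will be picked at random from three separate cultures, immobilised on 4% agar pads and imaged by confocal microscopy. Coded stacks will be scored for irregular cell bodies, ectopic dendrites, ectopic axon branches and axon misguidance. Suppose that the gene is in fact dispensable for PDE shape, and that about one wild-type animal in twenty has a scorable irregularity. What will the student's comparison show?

If the gene does nothing for PDE shape, I need some other difference between the strains to produce a mutant phenotype. My first candidate is an unintended mutation, either from Cas9 or already present in the injected stock. To mislead the student, it would have to disturb this neuron appreciably, survive outcrossing and turn up in independently made lines. Outcrossing removes most unlinked changes, and the mutants and control share a standard background. A linked passenger could persist in one line, but the same defect arising across independent alleles is unlikely.

I also wonder about the reporter, since transgenes can themselves cause occasional neuronal irregularities. However, every group carries the same reporter, so any contribution is already part of the wild-type rate. Mounting artefacts should likewise fall evenly across the groups.

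That leaves the counts. At one in twenty, I expect 4.5 irregular animals among 90, with a binomial standard deviation of about two. Most groups should therefore contain roughly one to nine, and a split such as three against six would be unremarkable.

I expect the comparison to show no convincing difference between the mutants and wild type. About 95% of animals in each line will have normal PDE morphology, with around four or five showing an irregularity and no defect consistently enriched across alleles. The student can correctly report that loss of tmem-132 has no detectable effect on PDE shape under these conditions, although this sample would not exclude an increase of a few percentage points.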